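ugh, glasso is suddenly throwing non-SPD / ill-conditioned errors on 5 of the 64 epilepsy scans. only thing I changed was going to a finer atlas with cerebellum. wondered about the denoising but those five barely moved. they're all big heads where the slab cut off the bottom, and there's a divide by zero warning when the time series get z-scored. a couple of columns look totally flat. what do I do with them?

Those flat columns are almost certainly cerebellar parcels that fall outside the slab. They have zero variance, so z-scoring divides by zero and glasso gets a broken covariance matrix. Your denoising can stay as it is.

I'd drop those parcels from all 64 scans, so everyone's partial correlations are conditioned on the same regions.

- Overlay the atlas on the five EPI masks to confirm, then calculate each parcel's coverage in every scan.
- Keep parcels with at least 50% coverage in everyone, averaging only the covered voxels. This also catches clipped parcels that are noisy without being flat.
- Check for NaNs and near-zero standard deviations before z-scoring, then refit everyone.

If that removes cerebellar regions you need, merge them into larger parcels with adequate coverage, or run the cerebellar analysis on the other 59 and keep all 64 for the rest. Check who those five are first, since excluding big heads may skew the sex balance.

Don't fill the columns with zeros or jitter, or raise the penalty to force a fit, because there's no signal there to recover. If errors persist after they're gone, the finer atlas may have too many parcels for your frame count. In that case, raise alpha for everyone, or the bottom of the cross-validation grid, or shrink the covariance slightly before fitting.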